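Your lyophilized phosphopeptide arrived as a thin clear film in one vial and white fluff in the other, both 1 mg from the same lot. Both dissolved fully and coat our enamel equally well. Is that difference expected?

Yes, that is expected, and you can use both vials. A milligram of peptide is very little material, and its appearance depends on how it froze and dried. A porous cake looks white because it scatters light, while the same amount collapsed into a glassy film can be almost invisible. Small differences in freezing or residual solvent, or a little moisture picked up afterward, are enough to change one into the other.

Since both dissolved fully and coat equally well, there is no reason to run extra tests or replace either. Future vials may arrive in either form, and one that looks empty usually holds a film. Let each reach room temperature before opening, spin it briefly, and rinse the solvent down the walls. Dissolving the whole contents in the vial is more reliable than weighing out a portion.

Keep unopened vials dry at −20 °C or below, and freeze your solutions as single-use aliquots in low-binding tubes. Make stocks without calcium, which can aggregate phosphopeptides, and avoid prolonged exposure to strong alkali.

If you need exact concentrations, check whether the stated milligram is gross weight or net peptide, because water and counterions commonly account for 10 to 30% of the solid. That matters mainly when you change lots.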